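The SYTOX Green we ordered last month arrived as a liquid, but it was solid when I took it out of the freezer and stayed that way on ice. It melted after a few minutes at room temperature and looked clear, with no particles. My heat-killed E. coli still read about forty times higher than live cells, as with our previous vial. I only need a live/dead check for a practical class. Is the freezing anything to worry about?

No, the freezing is normal. SYTOX Green is supplied in DMSO, which freezes at about 18 °C, so it can arrive as a liquid yet stay solid in the freezer and on ice. A clear solution and the same fortyfold difference as your previous vial show that the dye is working well.

Let the vial thaw fully at room temperature before opening it, because DMSO absorbs moisture from the air, then mix and spin it briefly. Store it at -20 °C in the dark, ideally in small aliquots so that the class doesn't handle the whole stock.

For the practical, keep the conditions that already work for you. Make the working dilution on the day in a plastic tube, wrap it in foil, and wear gloves, since the dye binds DNA and DMSO crosses skin. If students pipette the DMSO stock themselves, tell them to keep it off the ice, or it will solidify again mid-session.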